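A transcription researcher would naturally assume that a mutant which fails on its target DNA repeat is inactive. However, a mutant of the cancer protein EWS/FLI can barely activate an isolated repeat and still drive the whole promoter, possibly with help from adjacent factors.

Likewise, a receptor in detergent can stop activating one signalling partner under a particular ligand combination, then resume in lipid. Detergent possibly distorts it. In each case, stripped-down surroundings hide an ability.

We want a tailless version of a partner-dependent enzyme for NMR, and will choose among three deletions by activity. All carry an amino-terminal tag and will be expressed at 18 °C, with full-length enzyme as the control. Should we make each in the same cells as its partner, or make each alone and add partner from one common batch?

The second route leaves a fragment unaccompanied, and proteins deprived of supporting contacts often underperform.

| Case | Reduced setting | Support withheld |
|---|---|---|
| EWS/FLI | Isolated repeat | Surrounding promoter |
| Receptor | Detergent | Bilayer |
| Tailless enzyme | Expression alone | Partner during folding |

The risk is rejecting a usable deletion. Unlike lipid, though, the partner may not help when supplied late. A truncation can bind it without regaining activity, even though full-length enzyme recovers and the co-expressed truncation works. Limited evidence suggests that the partner acts as a chaperone.

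Take the first route for all three deletions and the control. Purify through the enzyme's tag, discard aggregates after gel filtration, and compare rates at equal enzyme concentration with saturating partner.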